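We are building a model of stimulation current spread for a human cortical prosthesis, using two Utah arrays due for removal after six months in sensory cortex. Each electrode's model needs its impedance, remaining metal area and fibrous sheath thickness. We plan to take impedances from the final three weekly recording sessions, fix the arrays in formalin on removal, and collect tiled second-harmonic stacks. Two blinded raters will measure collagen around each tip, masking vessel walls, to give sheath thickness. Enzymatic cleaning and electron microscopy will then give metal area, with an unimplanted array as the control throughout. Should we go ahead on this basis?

The weak link is treating collagen on a removed array as the sheath that surrounded it in the brain. When the shanks are pulled out, tissue separates wherever it is weakest, and much of the sheath around the tips is likely to stay in the cortex. A bare tip could mean little encapsulation or a thick sheath that slid off, while a coated one could carry meningeal collagen picked up on withdrawal. I cannot say how much will be lost, but there is no reason to expect a constant fraction across electrodes.

Your safeguards address other problems. Blinding limits rater bias, masking removes vascular collagen, and the unimplanted array reveals optical signal from the device and damage from cleaning. None shows where the tissue tore, so both raters could agree perfectly on a misleading number. Formalin shrinkage is probably minor by comparison. Second-harmonic imaging also detects fibrillar collagen and largely misses the glial scar, which can impede current where no collagen is visible.

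The other inputs are sounder. Three late sessions should give a reasonable impedance estimate, and microscopy can measure remaining metal. Impedance cannot recover the missing thickness, however, because a thin resistive layer can resemble a thick conductive one, and cracked insulation can mask either. The model would risk turning extraction damage into apparent differences in current spread.

Go ahead with the impedance and metal measurements, but drop measured sheath thickness as a per-electrode input. Instead, run each electrode's model across a broad range of sheath thicknesses and resistivities compatible with its impedance and metal area, and report current spread as a range. Any second-harmonic stacks you collect should be described only as collagen retained after removal.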